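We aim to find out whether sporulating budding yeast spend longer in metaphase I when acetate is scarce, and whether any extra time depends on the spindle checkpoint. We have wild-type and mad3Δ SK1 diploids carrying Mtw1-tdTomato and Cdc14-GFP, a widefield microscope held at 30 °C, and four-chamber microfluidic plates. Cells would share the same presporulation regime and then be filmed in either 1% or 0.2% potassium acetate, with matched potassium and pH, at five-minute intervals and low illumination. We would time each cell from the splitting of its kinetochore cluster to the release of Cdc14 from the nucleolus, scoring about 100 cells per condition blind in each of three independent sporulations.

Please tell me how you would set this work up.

Your four conditions fit the question and the plate well. Matching potassium and pH removes the most obvious side effects of lowering acetate, and the shared presporulation regime gives the cells similar reserves. The mad3Δ strain may pass through meiosis I faster even in 1% acetate, but that is harmless provided you compare the effect of acetate within each strain. Five-minute frames should resolve a delay of ten minutes or so with these numbers, and both markers are timed identically throughout.

I am less sure that the two media will deliver equally treated cells to metaphase. Cells in 0.2% acetate may arrive hours later, having received many more exposures, and they may have less capacity to repair light damage. Injury to spindles or kinetochores could then produce a delay that disappears in mad3Δ, which is exactly the result you are looking for. Low illumination makes this fairly unlikely, but neither blinding nor replication would reveal it.

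Continuous perfusion is a smaller concern. It replenishes acetate, so 0.2% may be less limiting than it is in a flask, and a null result would apply only to that maintained concentration. Fewer cells may also enter meiosis, but this simply restricts the conclusion to those that do. Cells that split their kinetochores and never release Cdc14 belong in the analysis as unfinished intervals, since dropping them would hide the longest delays.

I would run all four conditions together on each plate, as your design allows, and test for a strain-by-acetate interaction with the three sporulations as replicates. My one addition would be to leave some fields in each chamber of the first run unilluminated until divisions begin there, then compare their metaphase times with those of cells dividing at the same hour in fields filmed throughout. If they agree, carry on unchanged, and if the longer-filmed cells are slower, reduce the exposure before collecting the series.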